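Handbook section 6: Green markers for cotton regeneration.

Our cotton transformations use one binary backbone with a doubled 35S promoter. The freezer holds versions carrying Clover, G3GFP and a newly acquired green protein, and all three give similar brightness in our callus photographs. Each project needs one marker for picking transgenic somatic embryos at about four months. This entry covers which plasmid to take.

Choosing from the callus photographs would wrongly rate all three as equivalent, since G3GFP goes pale in embryos while Clover stays bright.

1. Take Clover by default, because it remains visible at picking time.
2. Regenerate the new variant beside Clover before adopting it, because differences can emerge with differentiation. Use several independent lines, since insertion sites affect brightness.
3. Image callus and stage-matched embryos at fixed settings, subtracting empty-vector background, so readings are comparable.
4. Suspect the protein if its brightness relative to Clover falls across lines, because doubled 35S can work strongly in these embryos. If both dim, examine the promoter or tissue.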